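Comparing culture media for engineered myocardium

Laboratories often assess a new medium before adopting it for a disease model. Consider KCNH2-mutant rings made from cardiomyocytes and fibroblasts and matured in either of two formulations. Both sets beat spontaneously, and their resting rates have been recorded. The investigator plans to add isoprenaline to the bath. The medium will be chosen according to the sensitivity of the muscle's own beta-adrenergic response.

Bath agonists can mislead when the question concerns sympathetic triggering. KCNH2-mutant neurons can be hyperactive and cause propranolol-resistant irregularity that isoprenaline misses, so such work requires fused mutant organoids stimulated with nicotine under atropine. Here the property being compared belongs to the muscle alone, and isoprenaline tests it directly.

Hold calcium and temperature constant, record a baseline, and raise the concentration stepwise until the rate plateaus. Fit a concentration-response curve for each ring, then compare half-maximal concentrations between media. The lower value indicates greater sensitivity.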